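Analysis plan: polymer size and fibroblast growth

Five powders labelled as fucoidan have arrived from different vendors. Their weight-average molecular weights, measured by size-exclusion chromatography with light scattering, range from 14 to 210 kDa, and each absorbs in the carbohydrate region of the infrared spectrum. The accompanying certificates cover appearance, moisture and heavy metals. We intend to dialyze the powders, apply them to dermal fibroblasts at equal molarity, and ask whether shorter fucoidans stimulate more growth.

Dialysis and dosing will wait until every lot has shown both fucose and sulfate. A product containing no detectable fucoidan can give all the readings we hold, so an apparent size effect could really be a difference between substances.

1. We will sample each powder as received and include a verified fucoidan if one is available.

2. We will reopen the spectra and inspect 1210–1260 cm⁻¹, treating an absent sulfate band as a serious warning. Absorption near 1620 cm⁻¹ suggests uronic acids. The 1000–1100 cm⁻¹ region carries little weight because mannitol absorbs there too.

3. We will hydrolyze 10 mg portions for two hours at 120 °C in 2 M trifluoroacetic acid. After drying, redissolving and filtering, we will quantify fucose, glucose, mannitol and uronic acids against standards by anion-exchange chromatography with pulsed amperometric detection. Unhydrolyzed portions will show free sugars, while mannuronic and guluronic acids will indicate alginate. Amounts will be expressed per gram of powder, because a share of detected sugars is not purity.

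4. We will determine carbon and sulfur by combustion, turning to plasma emission spectrometry for trace sulfur. Sulfates per sugar will be estimated as 2.25 × (%S/%C), which assumes six-carbon residues and that all sulfur is bound sulfate.

5. We will accept lots in which fucose is a major component and all three methods agree. There are no validated cutoffs, so we will publish the values. Lots dominated by other components will be described as mixtures. Lots lacking fucose or sulfate will be replaced, as dialysis cannot supply missing polymer.

6. Only accepted lots will receive molar doses and enter the plot of growth, relative to vehicle controls, against size. Any untested lot will be listed as "sold as fucoidan, identity unverified," with its lot number and mass concentration.

A rejection will apply to that lot alone. Acceptance will not promise activity, and any trend across so few products will remain exploratory.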